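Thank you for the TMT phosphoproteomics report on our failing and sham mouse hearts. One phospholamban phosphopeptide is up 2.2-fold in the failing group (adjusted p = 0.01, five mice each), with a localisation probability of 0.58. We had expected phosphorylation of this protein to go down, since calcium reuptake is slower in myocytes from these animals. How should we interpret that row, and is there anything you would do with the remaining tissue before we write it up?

That row supports an increased phosphopeptide, but 0.58 leaves the site unassigned. The likely candidates are neighbouring Ser16 (PKA) and Thr17 (CaMKII). Thr17 can rise in failure while Ser16 falls, and slower reuptake could also reflect less SERCA2a.

With the remaining tissue, I would:

1. Blot all ten hearts for phospho-Ser16, phospho-Thr17 and total phospholamban. Homogenise with phosphatase inhibitors, boil to dissociate pentamers, and use 0.2 µm PVDF.
2. Normalise both sites and the TMT result to total phospholamban, in case abundance changed.
3. Measure SERCA2a relative to phospholamban.
4. Use targeted MS with synthetic phosphopeptide standards if the blots are ambiguous.

Check that anaesthesia and time to freezing matched, since both sites change quickly. Until confirmed, report increased phospholamban phosphopeptide with the site unresolved.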